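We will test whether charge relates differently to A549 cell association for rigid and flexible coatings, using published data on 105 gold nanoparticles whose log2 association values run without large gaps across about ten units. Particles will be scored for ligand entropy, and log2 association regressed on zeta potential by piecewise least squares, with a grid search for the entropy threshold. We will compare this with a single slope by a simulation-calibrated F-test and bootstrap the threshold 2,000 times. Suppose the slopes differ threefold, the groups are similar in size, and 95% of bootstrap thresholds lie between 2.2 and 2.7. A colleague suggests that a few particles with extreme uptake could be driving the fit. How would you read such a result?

Least squares does give extreme points extra weight, so I take the colleague's suggestion seriously and ask whether such points exist here. The response is already logged, and its 105 values fill about ten units without large gaps. Particles that look enormous on the raw scale are therefore just the ends of a continuous distribution. With roughly 50 particles per group, a handful would need both large residuals and unusual zeta potentials to triple a well-determined slope. A continuous response doesn't strictly exclude that, but nothing described suggests it.

The bootstrap adds evidence. Any given particle is absent from about 37% of resamples, so if one or two created the breakpoint, I would expect the threshold to wander in a sizeable share of them. Having 95% fall between 2.2 and 2.7 argues against that, as does the balanced split, since outlier-driven searches tend to isolate a small group. Threshold stability is not quite slope stability, but a robust refit or deletion of the most influential points would check this quickly, and I expect the contrast to survive.

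I also wonder whether particles sharing a ligand make the split partly a comparison of coating families. That is plausible, because flexibility travels with other chemistry, and the interval may simply span a gap between ligand scores. It limits the mechanistic interpretation and the precision of the threshold, while leaving the difference within this dataset intact.

Provided the calibrated F-test, with the threshold search repeated in each simulation, rejects the single slope, I would read the result as a real difference: association depends about three times as steeply on zeta potential in one coating class as in the other, with the division at an entropy score of roughly 2.2 to 2.7. A few extreme particles are an unlikely explanation. I would stop short of claiming that flexibility itself causes the difference or that the transition is physically sharp.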